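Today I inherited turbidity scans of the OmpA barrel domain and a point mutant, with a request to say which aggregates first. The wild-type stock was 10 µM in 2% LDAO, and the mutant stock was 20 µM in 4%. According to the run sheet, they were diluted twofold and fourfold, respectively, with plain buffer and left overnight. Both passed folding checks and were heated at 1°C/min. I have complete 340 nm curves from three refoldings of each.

Had the stocks been scanned undiluted, I would worry, because raising protein and detergent together can lift the midpoint even at an equal ratio. But the dilutions put both cuvettes at 5 µM protein and 1% LDAO, with the same ramp, so a direct comparison is sound. I will subtract the detergent blank, fit a sigmoid to each curve and compare mean midpoints, using the variation between refoldings for the uncertainty. If one is clearly lower, that protein aggregates first under these conditions. I need no additional concentration series.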